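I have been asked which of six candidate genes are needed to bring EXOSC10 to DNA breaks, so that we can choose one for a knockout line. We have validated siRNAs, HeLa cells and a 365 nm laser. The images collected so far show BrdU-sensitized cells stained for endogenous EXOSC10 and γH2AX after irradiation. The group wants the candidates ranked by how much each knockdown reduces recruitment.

My ranking depends on visible control stripes, and EXOSC10 is so concentrated in nucleoli that real stripes get missed. I will move it into the nucleoplasm with 40 nM actinomycin D for one hour before irradiation, in every dish, including the control siRNA. Unirradiated cells must show equivalent release across knockdowns, or poor release could pass for lost recruitment. I must keep the dose selective for RNA polymerase I, because inhibiting polymerase II itself impairs recruitment. Then I can rank candidates by the percentage of γH2AX stripes containing EXOSC10.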